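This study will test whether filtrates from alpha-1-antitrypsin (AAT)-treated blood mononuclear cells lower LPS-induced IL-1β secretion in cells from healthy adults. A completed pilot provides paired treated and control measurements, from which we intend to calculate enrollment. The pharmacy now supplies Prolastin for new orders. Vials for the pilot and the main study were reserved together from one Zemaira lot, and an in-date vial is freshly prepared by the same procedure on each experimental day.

**Basis for planning.** We will use a conventional paired calculation based on the pilot. Carrying an effect forward becomes unsafe when the AAT preparation changes, because filtrate activity follows the protein's free Cys232 thiol. Purification with a reducing step leaves Zemaira rich in this thiol, whereas thiol-poor Prolastin is expected to give roughly no suppression, the opposite of the ranking for ATP-triggered release. A switch would require thiol measurements and a new pilot. Our two phases share one lot and one handling procedure, so no product adjustment is needed.

**Procedure and analysis.**

1. Cells will be incubated for 30 minutes without serum, with or without 4 mg/ml AAT. Supernatants will be filtered at 3 kDa.
2. Fresh cells will receive each filtrate with 1 µg/ml LPS for six hours. Secreted IL-1β is the primary outcome, and each donor's samples will share an assay plate.
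3. Technical replicates will be averaged, and each donor will contribute one value, ln(treated/control).
4. We will estimate the standard deviation, s, of these values from the pilot. The target difference, d, will be the smaller of the absolute pilot mean and the smallest log difference of biological interest.
5. For 80% power at a two-sided 5% level, enrollment will be approximately n = 7.85 × (s/d)² + 2, rounded up. Because small pilots estimate variability poorly, we will repeat the calculation with a larger plausible s before fixing the number.
6. We will divide n by the expected fraction of usable donations.
7. A one-sample t test will compare the mean log ratio with zero. Suppression will be reported as 100 × (1 − exp(mean)), with its 95% confidence interval and a plot of the donor pairs.

**Scope.** Conclusions will concern filtrates made with this lot and will not extend to clinical benefit.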